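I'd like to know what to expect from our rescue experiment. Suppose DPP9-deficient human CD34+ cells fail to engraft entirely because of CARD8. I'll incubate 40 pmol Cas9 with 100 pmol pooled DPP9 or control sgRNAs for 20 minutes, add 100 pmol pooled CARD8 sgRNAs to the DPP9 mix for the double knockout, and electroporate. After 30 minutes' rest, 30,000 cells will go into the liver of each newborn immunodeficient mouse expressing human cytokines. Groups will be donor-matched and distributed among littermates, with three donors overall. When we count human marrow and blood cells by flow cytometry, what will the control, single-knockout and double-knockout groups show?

If CARD8 accounts for the whole defect, removing it should restore engraftment, provided the cells really lose both genes. So I want to follow how the editing complexes form.

The first incubation combines 40 pmol Cas9 with 100 pmol DPP9 guides, a 2.5-fold excess of guide. After 20 minutes, essentially all the functional Cas9 will be loaded. Cas9 holds its guide very tightly and exchanges it slowly, so the CARD8 guides added afterwards will find almost no free enzyme. Electroporating protein provides no continuing supply of Cas9 inside the cells, either. For a full rescue, most DPP9-deficient stem cells would need to lose both CARD8 alleles, and a little guide exchange is unlikely to achieve that.

I also wonder whether cutting two genes could kill enough cells to hide a rescue. Extra breaks do cost stem cells some fitness, but double editing is generally workable, and I would expect a partial reduction at most. Here, few CARD8 cuts will be made anyway, so that is not the main problem.

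I therefore expect controls to engraft well, with human cells in marrow and blood, and the DPP9 knockouts to show very few. The intended double knockouts should look much like the single knockouts, because they will mostly retain CARD8. Rare doubly edited cells might give some patchy engraftment, but the overall result would wrongly suggest that CARD8 is not responsible.

I would assemble the DPP9 and CARD8 complexes separately, each with its own Cas9, and combine them just before electroporation. I would match total Cas9 and the DPP9 complex dose across the knockout groups using control-guide complexes, and sequence both loci in a cultured aliquot and in the recovered human cells. With efficient double editing, engraftment should return towards control levels.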